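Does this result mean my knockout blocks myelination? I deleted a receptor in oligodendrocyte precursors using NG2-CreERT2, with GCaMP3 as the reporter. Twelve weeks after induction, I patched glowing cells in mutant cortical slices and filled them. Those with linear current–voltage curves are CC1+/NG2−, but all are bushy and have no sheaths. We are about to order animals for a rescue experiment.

Hold the order, because control mice would probably look the same. In this line, cells lose GCaMP3 brightness as they mature, so the linear cells you can see live are mostly still differentiating, even at twelve weeks. Myelinating cells may be present but too faint to target. Support for this is qualitative, so test it in your tissue. Stain fixed sections from both genotypes for GFP and myelin basic protein, then compare the fraction of labeled cells bearing sheaths per animal. Plan the rescue if that fraction is lower in mutants.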